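A detector proven on one form of its target may report other forms as missing. I've met this twice in my reading.

In mixed rat brain cultures, the stain IB4 marks round, activated microglia clearly but can leave the branched forms of these immune cells almost invisible. Untreated cultures therefore seem to hold fewer than they do.

Likewise, an antibody against the DNA base hydroxymethylcytosine can bind well when the opposite strand is also modified, yet barely bind when it isn't. The reason is unknown, and such sites are probably undercounted in double-stranded DNA.

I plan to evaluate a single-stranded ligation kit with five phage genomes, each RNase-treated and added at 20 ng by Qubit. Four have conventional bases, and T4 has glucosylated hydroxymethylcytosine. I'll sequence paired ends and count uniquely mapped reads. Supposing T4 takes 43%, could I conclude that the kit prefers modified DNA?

My baseline assumes equal signal from unequal forms. T4 could be to the dye what branched cells are to the stain, or lopsided sites to the antibody, without any shared mechanism. I would then be blaming the kit for DNA I had added myself.

Qubit seems to underestimate T4 roughly threefold, probably because of its modification. Ligation recovers it fairly well, hence shares about two to three and a half times nominal. Severe dropout is a feature of multiple displacement amplification. Tripling T4 gives 60 ng in 140, or 43%, with no preference needed. To test the kit, I'll sequence absorbance-balanced pools containing either wild-type or less modified T4.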